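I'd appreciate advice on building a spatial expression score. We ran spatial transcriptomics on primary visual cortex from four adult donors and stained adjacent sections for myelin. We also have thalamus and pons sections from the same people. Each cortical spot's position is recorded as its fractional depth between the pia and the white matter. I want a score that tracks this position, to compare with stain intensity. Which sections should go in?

Use just the visual cortex sections. Leaving out deeper structures becomes a concern when the gradients sought are portions of brain-wide axes, fitted against shared stereotaxic coordinates. Your coordinate is cortical depth, which has no value in thalamus or pons, so those sections cannot inform it.

Normalize the cortical spots, center the genes, and fit partial least squares with depth as the response. Choose the number of components by leaving out one donor at a time. Then compare held-out predicted depth with staining, checking whether it explains anything beyond measured depth.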